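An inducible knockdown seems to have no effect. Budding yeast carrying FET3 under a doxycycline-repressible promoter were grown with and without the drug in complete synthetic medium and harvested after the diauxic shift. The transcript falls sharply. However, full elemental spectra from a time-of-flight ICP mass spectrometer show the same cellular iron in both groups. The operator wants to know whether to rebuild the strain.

Compare biomass-normalized molybdenum before rebuilding. With ample nutrients, impaired iron uptake can increase Mo while leaving Fe, Cu, Co, Mn and Zn steady. Count reduced Fe or Cu as evidence too, since either can occur in other conditions. If Mo is up, suspect iron deficiency first, whether direct or through inadequate copper, and test whether supplying either metal reverses it. Check the main alternative, mitochondrial dysfunction, on glycerol with and without supplements. Support for Mo rising alone comes from just one synthetic-medium screen, so include a FET3 deletion and drug-treated wild type.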